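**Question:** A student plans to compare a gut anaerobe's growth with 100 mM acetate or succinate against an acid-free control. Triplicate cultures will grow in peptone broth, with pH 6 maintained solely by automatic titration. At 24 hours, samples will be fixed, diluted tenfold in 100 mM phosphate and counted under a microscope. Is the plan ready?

**Model answer:** Every sample meets the same concentrated background solution, and such solutions can alter the process under study. In mass spectrometry, buffer ions can expand a disordered protein by weakening its internal charge attractions. Likewise, strong phosphate that is harmless alone can intensify or reverse an acid's effect on bacterial growth, making the acid look too inhibitory.

That requires buffer and acid to be present together while cells are growing. Here phosphate arrives only after fixation, when growth has ended, so it cannot change how many cells were produced.

The plan is ready. The student should dilute and count as described, correct for dilution, and express each acid's count relative to the control.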